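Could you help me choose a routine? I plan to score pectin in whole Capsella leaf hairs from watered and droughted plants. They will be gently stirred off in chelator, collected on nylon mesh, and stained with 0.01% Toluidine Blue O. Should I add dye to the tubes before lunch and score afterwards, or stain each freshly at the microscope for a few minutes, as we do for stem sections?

Your second option borrows its timing from cut material for use on something uncut. When a reagent has difficulty getting inside, whatever it hasn't reached goes unreported. In proteomics, a cool digestion of protein clumped on beads identifies fewer proteins than a hot protocol does, possibly because the enzyme cannot penetrate the clumps.

Your dye may be similarly held up by the hair wall. If drought makes that wall less permeable, you could mistake delayed colour for reduced pectin.

I would stain before lunch, with a timer. Gently stirred Arabidopsis trichomes should get about an hour, against five minutes for vortexed ones, probably because their walls are less damaged. Capsella may differ, so first compare 5, 30, 60 and 120 minutes in the dark for both treatments. Find where both positive fractions plateau, and give every tube that long before you read paleness as lost pectin.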